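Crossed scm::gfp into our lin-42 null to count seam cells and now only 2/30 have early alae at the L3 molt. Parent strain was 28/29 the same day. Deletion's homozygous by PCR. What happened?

Most likely it's the marker itself. Integrated scm::gfp can nearly abolish precocious alae in a lin-42 null. The array's many promoter copies may soak up a factor needed for early alae, though the mechanism is unknown.

The simplest fix is to count seam cells in the marked line and score alae in the unmarked parent. Suppressed alae needn't mean altered counts, and you can check by counting seam nuclei by DIC in the parent. If you need both in one strain, try elt-5::his-24::mCherry, which leaves the alae phenotype largely intact. Avoid mlt-10::gfp, which also suppresses it. Test any replacement, including ajm-1::gfp for outlining cells, beside the parent, recording absent, partial and complete alae. When you rebuild, keep two or three independent isolates and confirm their alae before freezing.

Starvation and passage through dauer also suppress these alae, and a new strain can easily starve while you genotype it. To rule that out, grow both strains side by side at the same temperature, well fed for two generations, and score 30 of each. Nulls lay poorly and most arrest young, so bleach adults and hatch at least 150 eggs per strain on food at low density. Stage by vulva and gonad, because lin-42 animals molt irregularly. Include some early to mid L4s, since animals scored slightly too young won't have alae yet. If the phenotype returns, it was history or staging.

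Meanwhile, make sure your PCR included a reaction with a primer inside the deletion, with N2 and heterozygous controls. Flanking primers alone can favour the short product and make a heterozygote look homozygous. If a wild-type band appears, single worms and reisolate.

To confirm the marker is responsible, backcross to the lin-42 parent and recover several independent deletion homozygotes with and without GFP. I'd expect only the nongreen lines to regain early alae, implicating the array or something linked to it. If some green lines do too, you had a separable modifier and can keep one of those. Any sibling lines left from the original cross could give you this answer sooner.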